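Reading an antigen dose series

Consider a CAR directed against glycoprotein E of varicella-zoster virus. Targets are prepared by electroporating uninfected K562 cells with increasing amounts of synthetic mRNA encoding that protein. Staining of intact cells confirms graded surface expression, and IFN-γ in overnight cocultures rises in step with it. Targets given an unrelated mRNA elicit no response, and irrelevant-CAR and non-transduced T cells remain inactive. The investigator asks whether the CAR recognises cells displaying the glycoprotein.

Interpretation begins with identifying the sources of antigen in the well. In a productively infected culture, an envelope protein occurs both on cells and on the virions they release. Both sources grow with infection dose, and either may trigger a CAR. Such experiments need a test of virions without targets and an independent measure of cell recognition.

These targets, however, received an mRNA for a single protein. No virus was added, and the cells cannot assemble varicella-zoster virions. A virion-only control would test a stimulus that is absent from the experiment, so the ordinary analysis applies.

Convert the assay readings to concentrations using the standard curve, and plot IFN-γ against surface staining for each mRNA dose. Show the negative controls on the same axes and keep each donor's results identifiable. A response that follows surface expression and requires the specific receptor supports the conclusion that the CAR recognises cells displaying glycoprotein E. The investigator can report it in those terms, identifying the targets as transfected cells.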